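A protein designer naturally assumes that a folded, heat-stable scaffold displays its binding motif properly. Yet it may barely bind, possibly because its helices are misaligned, so variants must be ranked by affinity.

Gene editors can be similarly misled. A fluorescent reporter with its own promoter can light up many cells that make almost none of the corrective protein, possibly because that promoter suppresses the native one.

Both readouts omit something that success requires.

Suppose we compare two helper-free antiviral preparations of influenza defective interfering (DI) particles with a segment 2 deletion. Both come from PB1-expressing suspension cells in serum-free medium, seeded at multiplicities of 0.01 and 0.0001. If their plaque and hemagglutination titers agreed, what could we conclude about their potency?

Again a partial test would be vouching for the whole function, which favours false successes.

- Folding or fluorescence corresponds to titer.
- Binding or correction corresponds to interference.
- The untested requirement is carriage of the DI segment.

Equal potency would not follow, and the 0.0001 preparation could be overrated.

Cells that supply the missing protein make the segment dispensable. With segment 1 deletions, very low multiplicity can preserve titers while weakening suppression over tenfold, probably because particles without it multiply. For segment 2, this is a suspicion. Settle it by measuring deletion-junction RNA against segments 5 and 8, and comparing suppression in non-complementing cells at a challenge multiplicity of 0.01.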